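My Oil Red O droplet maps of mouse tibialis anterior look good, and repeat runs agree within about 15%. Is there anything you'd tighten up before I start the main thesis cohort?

Agreement within 15% is reasonable for Oil Red O, so I'd keep the protocol and fix a few things in writing before starting:

- Sample the same mid-belly level and analyse deep and superficial regions separately, because the deep tibialis anterior is much more oxidative.
- Standardise feeding state and collection time, since fasting raises muscle lipid.
- Balance groups across staining runs, and include a section from one reference block in each to reveal drift.
- Filter the dye fresh, lock acquisition and threshold settings, and image blinded at a consistent time after staining.
- Size the cohort from the variation between mice, treating each mouse as one replicate.

Cut spare serial sections while each block is mounted, so you can add fibre typing later. If your maps will compare fibre rim with core, first check a few against BODIPY 493/503, since Oil Red O can overweight the rim in human muscle and may in mouse.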